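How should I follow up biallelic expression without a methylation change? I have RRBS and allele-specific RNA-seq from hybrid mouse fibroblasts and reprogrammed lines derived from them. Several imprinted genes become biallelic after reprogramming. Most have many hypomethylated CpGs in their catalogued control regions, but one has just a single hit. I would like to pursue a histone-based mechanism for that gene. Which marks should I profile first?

RRBS libraries are made from size-selected restriction fragments, so reads pile up in separate patches. Those patches need not coincide with catalogue intervals, which sometimes split or shorten the true imprinted region. Your single hit could have dozens of demethylated neighbours that the overlap removed. Check that before buying antibodies.

Return to the unfiltered calls and draw all CpGs with at least 20 reads per sample, including any space between intervals and 1–2 kb on either side. Look for a continuous run that is about half methylated in fibroblasts and strongly depleted across the biallelic lines. Bridge gaps showing this pattern, and carry edges out to its last covered CpG.

With those limits fixed, average percent methylation over all qualifying sites, including nonsignificant ones. Keep the original scores and counts for comparison.

If loss appears, confirm it by allele-specific bisulfite sequencing, since you chose the boundaries from these samples. If good coverage shows methylation staying near 50%, histone profiling becomes reasonable. If the surroundings lack reads too, methylation remains an open question.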